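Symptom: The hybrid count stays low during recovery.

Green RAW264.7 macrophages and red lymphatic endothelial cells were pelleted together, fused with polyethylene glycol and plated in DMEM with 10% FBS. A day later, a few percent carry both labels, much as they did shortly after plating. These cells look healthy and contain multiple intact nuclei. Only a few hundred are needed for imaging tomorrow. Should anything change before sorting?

Keep the growth medium and sort as planned. Serum becomes a problem when macrophages and lymphatic endothelial cells must fuse on their own in co-culture, which calls for serum-free DMEM with 1% BSA after attachment. Here, polyethylene glycol has already fused the membranes, and a modest yield that then levels off is normal. Starving the cells would risk losing hybrids you already have. Harvest gently, exclude dead cells and aggregates, sort double-positive cells into complete medium, and check under the microscope that both labels fill one shared cytoplasm.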